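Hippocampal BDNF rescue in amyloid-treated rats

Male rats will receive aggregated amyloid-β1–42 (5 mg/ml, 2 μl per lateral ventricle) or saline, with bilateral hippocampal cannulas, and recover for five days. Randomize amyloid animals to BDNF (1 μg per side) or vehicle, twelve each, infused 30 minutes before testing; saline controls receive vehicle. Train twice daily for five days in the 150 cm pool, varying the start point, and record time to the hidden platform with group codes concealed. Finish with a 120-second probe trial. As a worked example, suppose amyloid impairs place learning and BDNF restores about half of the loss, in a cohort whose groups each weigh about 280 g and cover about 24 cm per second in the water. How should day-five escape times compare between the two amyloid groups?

Escape time depends on both the route a rat takes and how fast it swims, so I would first ask whether the injections or BDNF could alter motor performance. To turn a 40-second escape into a 30-second one along the same path, a rat would have to swim a third faster, at 32 rather than 24 cm per second. Your groups all swim at about 24, and their similar weights give no hint of illness or BDNF-induced weight loss. Any small remaining speed difference would shift times by only a second or two, so shorter times here mean shorter routes.

On day five, the amyloid rats given BDNF should therefore reach the platform sooner than those given vehicle, falling roughly midway between that group and the saline controls. As a rough illustration, if controls take 15 seconds and amyloid-vehicle rats take 40, expect about 27 or 28 seconds with BDNF. The corresponding paths would be about 3.6, 9.6 and 6.6 metres. With varied start points, that is reasonably read as partial rescue of place learning, and the probe trial should show the same ordering, with BDNF rats spending an intermediate share of their time in the target quadrant.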